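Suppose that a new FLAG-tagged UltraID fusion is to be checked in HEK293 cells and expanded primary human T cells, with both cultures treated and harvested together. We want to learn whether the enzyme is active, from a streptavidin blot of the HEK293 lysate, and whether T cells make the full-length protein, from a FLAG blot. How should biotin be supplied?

Giving unlike cells one treatment risks leaving the less responsive kind below threshold. Thus a guidance protein dose that repels some neurons can leave others looking insensitive, although they respond to more. Expanded T cells can likewise appear blank after UltraID's standard pulse, and may need 500 µM biotin for hours.

For that to mislead us, however, a conclusion must depend on their labeling. The FLAG antibody reports the fusion's presence and size whether or not it has biotinylated anything, and activity is being judged in a cell line. Give the usual 50 µM for ten minutes, wash, lyse and run the two blots.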